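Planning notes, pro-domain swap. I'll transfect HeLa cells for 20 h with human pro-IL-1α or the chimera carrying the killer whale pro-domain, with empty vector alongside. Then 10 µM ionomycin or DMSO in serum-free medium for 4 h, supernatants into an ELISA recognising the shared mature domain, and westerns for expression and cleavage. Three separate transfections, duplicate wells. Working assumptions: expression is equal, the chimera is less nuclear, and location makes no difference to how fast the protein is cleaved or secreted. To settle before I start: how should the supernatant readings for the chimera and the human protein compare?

The supernatant signal depends on how much protein is made, what fraction is cleaved and released, and how well the ELISA detects it. Expression is assumed equal, and location is assumed not to affect cleavage or secretion, so reduced nuclear accumulation gives the chimera no advantage. Any difference would need another cause.

One candidate is the swapped sequence itself. Ionomycin activates calpain, which cuts near the junction of the pro-domain and mature domain, so whale residues could change cleavage independently of location. However, calpain tolerates considerable sequence variation, and IL-1α processing is broadly conserved among mammals. A substantial change is possible but is not the likeliest outcome, and the cleavage westerns would reveal it.

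Another is that four hours of 10 µM ionomycin without serum may damage cells and release uncleaved precursor, which the ELISA may detect with a different efficiency from mature protein. Damage should be similar for both constructs, and cleavage yields essentially the same mature antigen. A misleading difference would require both abundant released precursor and a pro-domain effect on its release or detection. Measuring LDH and blotting the supernatants would check this.

The chimera and human protein should therefore give approximately equal supernatant readings, with a ratio near one. Both should be low with DMSO and rise to a similar extent with ionomycin, provided the medium contains its usual calcium, while empty vector should remain near background.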